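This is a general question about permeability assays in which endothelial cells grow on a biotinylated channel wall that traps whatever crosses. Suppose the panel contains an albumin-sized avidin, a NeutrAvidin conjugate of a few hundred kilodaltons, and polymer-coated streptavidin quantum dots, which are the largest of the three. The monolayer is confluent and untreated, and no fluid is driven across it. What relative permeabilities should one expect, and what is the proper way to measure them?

Expect the dots to be highest, at perhaps four times avidin, and the large protein to be lowest, at around a third of avidin.

The rule that bigger means slower works only within a shared route. The proteins both pass through junctions, so it works for them. The dots appear to go through cell bodies, avoiding junctional sieving and using much more of the monolayer. Placing them last by size can put you off by over an order of magnitude, and high dot flux is no proof of leaky junctions.

To measure both how fast and where each one crosses, proceed as follows.

1. Without cells, establish that fluorescence rises linearly with concentration and that the coating has a large excess of binding sites.

2. With cells, perfuse roughly 0.1 µM tracer in 1% albumin and take the luminal reading, I₀.

3. Read the trapped signal, I, every two minutes for around twenty minutes, clearing free tracer with a quick flush each time.

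4. Compute P = (dI/dt)(V/A)/I₀. The volume-to-area ratio is ab/[2(a+b)] for width a and height b, and both readings must reflect amounts in the same segment.

5. Map the signal onto cell outlines and nuclei, finishing with 10 nM platelet-activating factor to make protein leak sites visible. Look for avidin along borders, the large protein at three-cell corners, and dots spread over cell bodies with the nuclei spared.

6. Remove the cells or run a biotin-free control. Dots that remain in thin cytoplasm also spare nuclei, so their permeability is only apparent until you show that they reached the substrate.

7. Examine the glycocalyx with a lectin, because losing it may greatly increase dot passage while avidin hardly changes.

These ratios rest on limited evidence from one cell type and one kind of dot. Verify them in your cultures, and do not assume they apply to other coatings or intact vessels.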